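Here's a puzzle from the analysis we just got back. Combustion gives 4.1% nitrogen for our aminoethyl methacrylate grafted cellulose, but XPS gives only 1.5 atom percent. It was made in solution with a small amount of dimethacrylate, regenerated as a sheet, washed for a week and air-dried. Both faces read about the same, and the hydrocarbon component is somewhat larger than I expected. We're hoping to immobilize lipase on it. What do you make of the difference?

My best bet is that the outer few nanometres of the dry sheet really are low in amine, with some hydrocarbon contamination on top. The units differ, but that doesn't explain the gap: 4.1% nitrogen by weight corresponds to roughly 4.3 to 4.6 atom percent once hydrogen is excluded, so you see about a third of the bulk value.

The likeliest cause is rearrangement during air-drying, which buries charged amines and exposes the methacrylate backbone. That fits both faces and the extra hydrocarbon, and may reverse in water. Adventitious carbon comes next, although a layer thick enough to explain the whole loss would dominate your carbon spectrum. The third possibility is a cellulose-rich skin left by regeneration and washing, which rewetting won't repair. The dimethacrylate may also have produced ungrafted microgel particles, which would survive washing and count in combustion while lying too deep for XPS.

To separate these, submit air-dried and freeze-dried pieces of a fresh sheet, alongside plain regenerated cellulose handled identically. More nitrogen after freeze-drying points to rearrangement, while similar excess hydrocarbon on the blank points to contamination. Persistently low nitrogen on a clean surface suggests a skin or buried particles, especially if a scraped piece reads higher. Send the samples in clean foil or glass.

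Before casting that sheet, check a drop under a microscope. If you see particles, dilute a portion fivefold with your cellulose solvent, then centrifuge and filter before regenerating. Much lower combustion nitrogen in that fraction means microgel was inflating your grafting figure.

For lipase, accessible amine in the wet sheet matters more, so I'd first run an Orange II assay. Bind and rinse at pH 3, release at pH 12, and read near 485 nm, comparing never-dried, rewetted and plain cellulose sheets. Avoid alkaline storage of your working material, because aminoethyl methacrylate units can convert to amides, losing amine without losing nitrogen.

Then try a small immobilization on never-dried sheet. Activate with 1% glutaraldehyde in pH 7 phosphate for an hour, rinse well, and add about 1 mg/mL lipase overnight in the cold, avoiding Tris. Measure activity after a salt and mild detergent wash. If dye uptake is good but enzyme loading is poor, the pores are probably too tight, so lower the casting concentration or the dimethacrylate.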